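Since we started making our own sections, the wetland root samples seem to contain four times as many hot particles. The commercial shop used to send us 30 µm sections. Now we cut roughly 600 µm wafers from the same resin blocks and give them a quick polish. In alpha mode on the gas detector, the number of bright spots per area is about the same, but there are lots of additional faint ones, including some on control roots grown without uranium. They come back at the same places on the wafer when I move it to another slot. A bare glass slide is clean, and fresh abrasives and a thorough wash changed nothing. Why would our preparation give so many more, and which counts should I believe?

Believe the bright counts for now. The faint spots are probably small discharges at air pockets, because a quick polish leaves pits and open root channels that can charge up in sections thicker than about 100 µm. That would explain the controls, and why the spots follow the wafer. Less likely, betas from buried particles are passing the alpha threshold. Extra thickness adds few alphas, since they travel only tens of micrometres in resin.

Plot counts against time for each spot, including bright ones. Real particles are steady, air pockets tend to rise for hours and then plateau, and dust discharges usually fade. Run an identically cut resin-only wafer, since glass doesn't test your preparation. Then reseal one root wafer, thin it below 100 µm, polish to a 1 µm finish, carbon coat it and connect the coating to the holder.

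If the faint spots disappear, adopt that preparation. If they persist, return to 30 µm sections or, for steady spots, raise the alpha threshold while checking that the bright spots survive. A few weeks on CR-39 will confirm which spots emit alphas.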